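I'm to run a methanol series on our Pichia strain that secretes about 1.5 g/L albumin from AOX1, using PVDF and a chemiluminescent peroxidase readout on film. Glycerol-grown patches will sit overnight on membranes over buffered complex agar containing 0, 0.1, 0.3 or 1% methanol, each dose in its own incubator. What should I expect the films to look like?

Anyone would ask about vapour drifting between plates, but separate incubators take care of that. What bothers me is that my zero merely withholds an input. That often leaves a trickle of activity, and a responsive assay may need no more. E. coli lacking an enzyme that supplies a surface sugar still leaks potassium almost normally when attacked by colicin N, which needs that sugar, possibly because a little remains.

My trickle would be albumin made once the cells leave glycerol, stored on the membrane and amplified by peroxidase. If it blackens the film, I could mistake a regulated strain for a constitutive one.

With nitrocellulose and colour staining, a strong secretor can look as dark at zero as at 1%, though the evidence is slight. A visible rise, around 0.05–0.2%, is known only for weak secretion. I therefore suspect four similar films, but PVDF and film need their own check. I'll put an empty-vector negative on each membrane, expose them equally, and test any apparent tie on Westerns of serially diluted supernatants from density-matched cultures.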